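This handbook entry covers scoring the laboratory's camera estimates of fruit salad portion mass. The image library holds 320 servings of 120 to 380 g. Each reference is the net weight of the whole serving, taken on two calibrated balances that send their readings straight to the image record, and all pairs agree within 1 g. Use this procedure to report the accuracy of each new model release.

1. Note where the references come from. Totals built from recorded ingredient weights can inherit gross entry mistakes, and those need an audit followed by scoring on original and corrected labels. Ours are direct weighings confirmed by a second instrument, so use them as stored.
2. Match predictions to servings by identifier and calculate d as predicted mass minus weighed mass. A consistent sign makes negative values mean underestimation in every report.
3. Calculate mean absolute error as mean(|d|), which gives the average miss in grams. Divide by the mean reference mass and multiply by 100 to express it relative to portion size.
4. Calculate bias as mean(d) and Bland–Altman limits as mean(d) ± 1.96 × SD(d). These separate a steady offset from scatter between servings.
5. Plot each difference against the mean of the two values to see whether error grows with size. Keep large misses in the analysis, because they reflect the model's real performance.
6. Report one set of results for all 320 servings, since there are no label corrections to compare.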